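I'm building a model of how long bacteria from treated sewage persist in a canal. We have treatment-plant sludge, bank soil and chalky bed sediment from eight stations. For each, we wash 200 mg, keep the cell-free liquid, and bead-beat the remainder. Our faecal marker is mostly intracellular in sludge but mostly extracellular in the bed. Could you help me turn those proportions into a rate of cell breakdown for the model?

Hold off on fitting, because extraction alone could produce that shift. Your intracellular fraction is lysed among particles, and even 200 mg of sediment can forfeit more DNA than the cells stuck to it contribute. Recovery can drop below a hundredth, which your model would interpret as breakdown. This doesn't happen in every lab or sediment, so measure it in yours.

1. Dose replicates of all three materials with separately detectable gram-negative cells, gram-positive cells and free DNA, around 10^7 copies apiece. Allow 15 minutes.
2. Wash three times, clearing each wash for 10 minutes at 500×g. Collect cells from the pooled washes for 30 minutes at 10,000×g. Keep both spins at 4 °C.
3. With buffers unchanged, extract cells only, solids only and the two reunited. Purify the final supernatant without lysis.
4. Quantify all spikes in each extract by digital PCR, diluting to check inhibition. Express total eluted copies as a percentage of those added.

Where reuniting lowers recovery, lyse the cells apart from the solids. I'd expect that for the bed, while sludge and soil may do better combined. Cross-check native 16S yields and profiles, since resident cells probably detach less readily. Then re-extract and fit the new proportions.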